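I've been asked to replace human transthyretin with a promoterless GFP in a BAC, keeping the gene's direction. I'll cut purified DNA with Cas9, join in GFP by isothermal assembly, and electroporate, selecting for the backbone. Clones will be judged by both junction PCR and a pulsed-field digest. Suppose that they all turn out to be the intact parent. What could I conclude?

I'd normally wonder about a misleading PCR, but the digest gives an independent answer.

A same-direction insert at this locus does remind me that a construction route can fail because cells won't keep one of its temporary stages. In two-step recombineering, an rpsL-kanamycin cassette following transthyretin gives no stable intermediate, while a reversed one works, and nobody knows why.

For that to happen, there must be a cassette-bearing BAC growing in E. coli. My route has none, since the first modified molecule to enter a cell is the finished one. I'd therefore read parental clones in the ordinary way: uncut BAC has come through, and I should check cutting and assembly. The advice to reverse a temporary cassette has nothing to act on here, so GFP stays in the gene's direction.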